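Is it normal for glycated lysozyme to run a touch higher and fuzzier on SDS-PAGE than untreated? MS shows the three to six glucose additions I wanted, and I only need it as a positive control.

Yes, that's normal. Three to six glucose additions put about 0.5 to 1 kDa on a 14.3 kDa protein and can slightly alter SDS binding, so the band runs a little higher. The mixture of differently modified molecules makes it fuzzy.

Your MS result is the better evidence, so go ahead and use it as your positive control. If you haven't already, remove the free glucose by desalting or dialysis with a 3.5 kDa cutoff, then freeze single-use aliquots, ideally at -80 °C, so that the modification level stays put. Freeze some untreated lysozyme from the same lot as a matching negative control.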